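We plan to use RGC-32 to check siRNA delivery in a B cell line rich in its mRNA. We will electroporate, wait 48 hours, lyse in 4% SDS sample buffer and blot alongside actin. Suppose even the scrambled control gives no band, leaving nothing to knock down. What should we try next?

Your readout assumes that protein in the cell becomes protein in the lane. Whenever that step is incomplete, a small amount can pass for none, and a reference protein that dissolves readily gives no warning. A blank control beside good actin might therefore make you abandon a usable line.

Try changing the extraction. Even 4% SDS can leave RGC-32 undetectable in B cells that show a band once 300 mM NaCl is included. Salt may loosen ionic interactions, though that explanation is untested.

For 10 mL of buffer, replace 0.6 mL of water with 5 M NaCl. Lyse equal pellets of your line and a known expresser in each buffer, sonicate and heat them alike, and run them together. If salt reproducibly brings up a band, use it for both scrambled and targeting samples, and check that the targeting siRNA weakens that band.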